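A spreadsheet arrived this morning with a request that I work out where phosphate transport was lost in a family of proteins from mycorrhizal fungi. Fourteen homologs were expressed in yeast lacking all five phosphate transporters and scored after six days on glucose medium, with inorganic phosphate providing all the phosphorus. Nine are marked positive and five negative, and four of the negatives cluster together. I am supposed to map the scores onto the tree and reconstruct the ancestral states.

Every loss I infer will depend on those five negatives. So far they show only that a protein could not feed the yeast by itself. A clade of weak transporters could give the same pattern. Before touching the tree, I want them retested with 1 mM glycerol-3-phosphate (G3P) covering basal phosphorus needs, alongside unsupplemented plates.

For medium, I need phosphate-free yeast nitrogen base with ammonium sulfate and dropout mix, plus 2% glucose and 1.5% agarose, at pH 5.8. Four KH₂PO₄ levels (0, 0.1, 1 and 10 mM), balanced with KCl and poured with or without G3P, make eight conditions. I will add filter-sterilized G3P after cooling to limit hydrolysis. I must check that the promoter works on glucose, and avoid galactose in case the stock has inducible PHO84.

The selective precultures get 1 mM G3P as well. At an OD₆₀₀ of 1, I will wash them, remove all phosphorus for four hours, adjust to 0.5 and spot tenfold dilutions at 5 µL each. Each plate will carry vector-only mutant, vector-only wild type and the mutant with a known transporter. I will allow about three days at 28°C with G3P, and up to six without.

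Because G3P also nourishes the vector-only mutant, growth alone tells me nothing. I need an advantage over that neighbor where the controls are best resolved, and it must depend on phosphate. Any such homolog goes into liquid with 1 mM G3P and 1 mM phosphate, in at least biological triplicate. It should beat the vector in growth over roughly 28 hours and in phosphorus per dry mass, measured on washed cells taken at an OD₆₀₀ of 1.

Then I can code the tips as clear rescue, probably weak or undetected, and reconstruct ancestors. Evidence for this supplement is thin, so homologs that determine an inferred loss deserve radiolabeled uptake assays. Even then, my tree will describe activity in yeast, which may differ from native function.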